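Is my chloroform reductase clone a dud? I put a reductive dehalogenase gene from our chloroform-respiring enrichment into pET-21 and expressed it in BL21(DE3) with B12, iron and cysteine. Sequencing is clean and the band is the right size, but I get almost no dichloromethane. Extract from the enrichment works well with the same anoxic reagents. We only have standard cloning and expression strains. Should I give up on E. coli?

Giving up now would mistake one poor expression system for a failed clone. Subclone behind trc and try your DH5α. Even relying on its own B12 import, it can substantially beat BL21(DE3). Then add btuCEDFB on pRSFDuet for a possible further doubling of cobalt content and activity. Yes, that is a T7 vector in a strain without the polymerase, but this high-copy plasmid can help anyway. Few enzymes have been tested this way, so compare hosts carrying identical plasmids, include an empty helper, and judge by dichloromethane per amount of cells.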